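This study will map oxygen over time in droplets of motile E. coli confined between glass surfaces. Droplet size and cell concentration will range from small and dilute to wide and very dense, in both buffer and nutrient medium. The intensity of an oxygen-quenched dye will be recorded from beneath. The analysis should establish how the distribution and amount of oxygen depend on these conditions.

Processing will depend on whether a droplet develops a central mass of immotile cells. That mass lacks oxygen, yet dye signal can weaken within it, so whole-image conversion risks a false central peak and an excessive total.

We will anticipate such a core wherever the radius exceeds √(D·c_sat/(k·n)), with D the diffusivity of oxygen, c_sat its saturation level in molecules/mL and n the cells per mL. Uptake, k, will be taken as 4×10⁴ molecules per cell per second for buffer and 3×10⁵ for rich medium. Bright-field images accompanying all frames will supply the actual boundary, updated throughout to follow cores that contract or vanish.

Because the effect may vary with dye, medium and optics, each combination will have two sealed, fully deoxygenated dye controls: settled cells at core density, and liquid without cells. A conversion or density correction qualifies for use inside cores only by returning zero for both.

Uniform, dilute droplets will be converted whole. In droplets with cores, absent a qualifying conversion, we will measure the motile shell and tabulate the core as inferred anoxic.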